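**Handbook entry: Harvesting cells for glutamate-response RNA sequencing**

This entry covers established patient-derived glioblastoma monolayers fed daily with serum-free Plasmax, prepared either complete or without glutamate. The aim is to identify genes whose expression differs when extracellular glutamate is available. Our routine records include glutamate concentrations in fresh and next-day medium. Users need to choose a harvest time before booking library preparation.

1. Assume complete medium loses its roughly 100 µM glutamate within about 3 hours. By next morning, both groups may have spent 21 hours with almost none.
2. Assay medium at 0, 0.5, 1, 2, 3, 6 and 24 hours beside cell-free wells. Reports from different laboratories disagree, and exhausted next-day medium reveals only the amount supplied.
3. Divide the starting concentration by the early hourly fall, corrected for cell-free changes, because this estimates when exposure ends.
4. Harvest before then, so that the groups still differ in available glutamate.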